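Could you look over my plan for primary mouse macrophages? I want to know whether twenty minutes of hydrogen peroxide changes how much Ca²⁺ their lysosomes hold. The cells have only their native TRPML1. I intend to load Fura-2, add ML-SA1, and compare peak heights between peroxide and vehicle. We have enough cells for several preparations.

Taking the ML-SA1 peak as store size assumes that your treatment leaves the channel alone. In TRPML1-overexpressing cells, an hour of 10 μM CCCP enlarges that peak while shrinking the response to GPN, a rough, channel-independent gauge of lysosomal Ca²⁺. Oxidative sensitization of the channel likely explains the larger peak. The split is not established for peroxide in macrophages, so check for it.

1. Prepare peroxide and vehicle groups in at least three experiments.
2. Image in Ca²⁺-free solution with 1 mM EGTA.
3. Give GPN and submaximal ML-SA1 to separate sister coverslips, so neither spends the other's store.
4. Confirm that both vehicle responses are clear and unsaturated.

This pairing has yet to be tested against a direct store measurement. Differing changes show divergence without explaining it. To claim a TRPML1 leak, you would need a fall in luminal Ca²⁺ that requires channel activity. If the responses move together or stay flat, record lysosomal currents before excluding sensitization. Report both responses, and use GPN for your rough estimate of content.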